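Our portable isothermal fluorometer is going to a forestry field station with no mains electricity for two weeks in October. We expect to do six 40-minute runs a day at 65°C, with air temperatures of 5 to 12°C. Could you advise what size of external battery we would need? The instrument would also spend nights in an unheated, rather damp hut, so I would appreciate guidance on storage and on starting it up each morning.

I would budget for about 2 kWh of lithium iron phosphate (LiFePO4) capacity if you cannot recharge. That assumes an average draw of 20 W for five hours daily, including warm-up, giving 1.4 kWh plus a margin for cold and conversion losses. Two 12 V, 100 Ah batteries would cover it comfortably.

Models vary, so before buying, measure a day's runs with a watt-hour meter at a similar temperature and multiply by 20. Check the input voltage and polarity, and use a fused, regulated DC lead, taking spare fuses. One battery should suffice if you can recharge midway, but never charge it below 0°C or rely on October sun under trees.

Condensation is the main storage risk. Each evening, remove the tubes, let the instrument cool, and seal it in an airtight case with plenty of silica gel. Keep the case off the floor, ideally inside an insulated box, and check the manual's minimum operating temperature, as some instruments require 10 or 15°C.

In the morning, let it reach the working air temperature before opening the case, allowing an hour if you move it somewhere warmer. Check that the wells and connectors are dry, hold at 65°C for 10 to 15 minutes, and include positive and negative controls in the first run. Running batches back to back, away from draughts, will save power.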